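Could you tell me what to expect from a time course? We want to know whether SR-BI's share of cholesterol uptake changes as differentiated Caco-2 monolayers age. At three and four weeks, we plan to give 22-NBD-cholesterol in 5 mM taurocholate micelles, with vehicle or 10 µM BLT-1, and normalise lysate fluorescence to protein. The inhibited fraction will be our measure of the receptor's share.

Your calculation assumes that a small molecule keeps its habits when it carries a dye. But a dye alters what such a molecule associates with, and using it in every sample needn't cancel the bias. When two labelled peptides assemble into fibres, merely exchanging their dyes can change how well they seem to mix, probably because each dye disturbs their contacts differently.

Your NBD group probably lets the sterol enter without the receptor, although that route is an inference. With these cells and micelles, expect BLT-1 wells to read about the same as vehicle. You could calculate a share near zero at both ages and miss a real change.

Because NBD can conceal SR-BI activity, settle the probe before the replicate number. Try 21-methylpyrenyl-cholesterol, which loses over 60% of its uptake under the same treatment. Labs disagree about NBD, so compare both at 5 µM in your own monolayers, and size the time course from the responsive one. If you want NBD as a passive reference, first check it with ezetimibe, which can lower its uptake at 50–100 µM, and with knockdown of SR-BI or NPC1L1.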